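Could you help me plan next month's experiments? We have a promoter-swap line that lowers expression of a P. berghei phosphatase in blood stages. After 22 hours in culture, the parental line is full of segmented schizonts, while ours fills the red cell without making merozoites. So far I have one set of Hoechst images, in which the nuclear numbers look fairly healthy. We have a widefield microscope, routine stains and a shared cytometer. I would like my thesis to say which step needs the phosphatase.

The most useful addition is a Giemsa count of nuclei, kept apart from your Hoechst count. Plasmodium segregates its chromosomes without breaking down the envelope, and the nuclei divide for the last time as merozoites form. Your healthy-looking spots could therefore be sharing undivided nuclei. A line can look close to normal by fluorescence while hardly any cells reach a full count by Giemsa.

Here is what I would do.

1. Culture both lines side by side on three independent occasions. Smear every two hours, say from 18 hours until several hours after the parent matures, in case your line is merely slow.
2. Count Giemsa nuclear bodies in 100 schizonts per line, noting separately whether merozoites have formed.
3. At one of the late smear times, give an aliquot ten minutes in Hoechst 33342 at 37°C. Score 100 schizonts per line and head that column "Hoechst foci".
4. Use the cytometer to compare Hoechst histograms and mean intensity in the schizont gate.
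5. Group both counts as 2–5, 6–10 or above 10. Confirm that the parent makes the usual 12–13 merozoites, so that exceeding ten generally takes the final division.
6. Make sure segmented parental cells give similar counts with both stains. If they do not, fix the scoring first.

Then compare your line with the parent, one stain at a time. Watch especially for normal DNA, plentiful foci and few Giemsa nuclei, which would fit segregation without the last division. Expect up to about two foci per nucleus if only that division fails. If both counts drop, low DNA suggests unfinished replication, whereas normal DNA suggests faulty segregation. If nothing drops, suspect segmentation itself.

Write "consistent with" in the thesis unless you also image the nuclear envelope. This comparison has had little validation, and tightly packed nuclei can look like one on a smear.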